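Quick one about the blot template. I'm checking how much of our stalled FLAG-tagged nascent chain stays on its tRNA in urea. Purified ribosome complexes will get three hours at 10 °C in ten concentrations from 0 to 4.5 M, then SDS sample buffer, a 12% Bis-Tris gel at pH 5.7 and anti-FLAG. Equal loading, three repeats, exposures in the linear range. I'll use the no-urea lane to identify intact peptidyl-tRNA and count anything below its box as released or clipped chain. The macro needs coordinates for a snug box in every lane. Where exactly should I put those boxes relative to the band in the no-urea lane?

Can the no-urea band fix the position for every lane? Only if chain that remains on tRNA always runs in the same place. Is the ester bond at risk? Cold incubation and an acidic gel should protect it well. Is carbamylation a concern? I expect little in three hours at 10 °C with fresh urea. Equal loading and linear exposures take care of intensity, but say nothing about position.

What else does the urea do? It goes into the well with the sample, at a different concentration in each lane. It also loosens RNA structure, which SDS does not reliably unfold. The tRNA contributes much of this band's size and charge, so a change in its shape could move the band with the linkage intact. Urea is uncharged and gets left behind during the run, so any such effect may be modest. But a snug box tolerates very little.

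Does the ribosome stay a passive carrier? Urea can loosen it and expose the tRNA to any nuclease that co-purified. Trimmed tRNA would run faster while still holding the chain. Either effect could push signal out of the box as urea rises, and mimic a convincing release curve.

I think that is a real risk, though I can't predict the size or direction of a shift. So I wouldn't copy coordinates from the no-urea lane. First run 0, middle and 4.5 M samples, each with and without RNase A, to locate the RNA-linked signal and the essentially free chain. Then centre each lane's box on its own RNase-sensitive band, using one height that fits the broadest. Count signal at or below the free-chain position as released or clipped, and report any RNase-sensitive smear between the two as still RNA-linked.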